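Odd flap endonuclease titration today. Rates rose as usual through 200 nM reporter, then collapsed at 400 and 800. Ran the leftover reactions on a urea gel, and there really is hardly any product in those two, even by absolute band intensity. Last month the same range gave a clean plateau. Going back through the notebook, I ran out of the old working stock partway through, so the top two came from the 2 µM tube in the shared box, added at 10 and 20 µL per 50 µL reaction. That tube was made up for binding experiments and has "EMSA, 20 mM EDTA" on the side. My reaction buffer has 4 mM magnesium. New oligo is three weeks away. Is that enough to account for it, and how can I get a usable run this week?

Yes, that accounts for it. Those additions gave 4 and 8 mM EDTA, enough to chelate essentially all of your 4 mM magnesium.

- For this week, supplement the two reactions with an extra 4 and 8 mM MgCl2, giving 8 and 12 mM total. Chelation releases protons, so check the pH in a mock mix.
- Alternatively, exchange an aliquot into EDTA-free buffer using a desalting column suited to the oligo's size. Remeasure the concentration and reanneal if needed.

First confirm that the EMSA oligo has the same flap structure and labels. Then compare 200 nM from that tube, with and without an extra 2 mM magnesium, against today's 200 nM rate. If the supplemented reaction matches, run the whole titration from that stock, compensating each point.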